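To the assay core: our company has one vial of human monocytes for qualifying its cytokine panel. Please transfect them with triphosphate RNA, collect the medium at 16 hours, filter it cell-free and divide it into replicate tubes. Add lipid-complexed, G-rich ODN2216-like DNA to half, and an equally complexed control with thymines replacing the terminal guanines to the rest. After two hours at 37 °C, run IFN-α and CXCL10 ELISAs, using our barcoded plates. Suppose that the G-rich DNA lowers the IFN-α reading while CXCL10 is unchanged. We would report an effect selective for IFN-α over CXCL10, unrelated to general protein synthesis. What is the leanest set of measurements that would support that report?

The order of operations determines which explanations are possible. The monocytes make both cytokines before any test DNA is present, and filtration then removes the cells. During the two-hour incubation there is no transcription, translation or secretion for the DNA to alter. General protein synthesis is therefore excluded by design, and metabolic labelling, viability tests or transcript measurements would add nothing. The same reasoning excludes TLR9 signalling, despite the resemblance to ODN2216.

Because all tubes come from one pool, they begin with equal cytokine concentrations, and differences in transfection or losses on the filter cannot distinguish the groups. Both receive the same lipid and incubation, so the thymine-substituted control accounts for the carrier and ordinary decay. An untreated arm is unnecessary for a claim comparing the two DNAs. One vial limits generalisation across donors, but replicate tubes suffice to establish an effect in this medium.

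A lower IFN-α reading could reflect binding to the complexes, masking of an epitope or interference with that ELISA's antibodies. These would need separating before claiming destruction or biological neutralisation of interferon. The proposed report claims neither, and for panel qualification each counts as an effect on measured IFN-α.

The remaining question is whether unchanged CXCL10 is informative. Triphosphate RNA can induce it strongly, and a saturated well would conceal a decrease. Ordinary dilution onto the standard curve deals with that, provided it follows the incubation so that both analytes receive the same exposure. Replicate scatter then shows how large a CXCL10 change could have gone unnoticed.

Run only the planned IFN-α and CXCL10 ELISAs on replicate tubes from both DNA groups, with their usual standards and blanks and readings within range. No protein synthesis assay is needed. The stated outcome would support, with high confidence, this report: relative to control DNA, G-rich DNA selectively lowers measured IFN-α over CXCL10 in cell-free medium, independently of protein synthesis.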